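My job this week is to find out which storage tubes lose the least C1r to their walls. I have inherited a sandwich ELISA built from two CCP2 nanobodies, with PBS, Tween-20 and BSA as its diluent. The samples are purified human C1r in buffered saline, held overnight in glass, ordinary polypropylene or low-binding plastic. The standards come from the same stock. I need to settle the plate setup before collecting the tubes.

Could anything keep the nanobodies from reaching their target? That can happen in serum, where calcium holds C1r together with C1s and C1q, probably burying the CCP2 epitopes, and 5 mM EDTA is used to free it. These tubes contain C1r alone, however, so there are no partners from which C1 could assemble. Samples and standards present the protein in the same form. I will keep the existing diluent, load duplicate dilutions from each tube, and read them against a fresh curve. Dividing each concentration by the starting concentration will give me recovery.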